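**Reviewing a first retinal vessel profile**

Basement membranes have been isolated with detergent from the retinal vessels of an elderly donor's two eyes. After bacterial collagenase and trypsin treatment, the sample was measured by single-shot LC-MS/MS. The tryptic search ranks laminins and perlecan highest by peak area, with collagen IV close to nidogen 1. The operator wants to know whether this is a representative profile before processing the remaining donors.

**Diagnosis.** Collagen IV is suspiciously low. A complete digest should put it among the leading components, at roughly three to five times nidogen 1, or around a sixth of matrix area. Collagenase does generate fragments that tryptic searches overlook, but that does not normally make the protein a minor hit. Intense peptides from its resistant NC1 domains are the probable, unproven reason.

**First checks.** Find out whether any liquid was discarded after collagenase or any solid remained after trypsin. Then inspect the NC1 peptide peaks in the raw data.

**Remedy.** Process the next preparation as follows.

1. Combine washed membranes from two eyes with 150 µL PBS and 50 µL of 1,000 U/mL collagenase. Hold at 37°C for 24 hours.
2. Without removing the supernatant, reduce, alkylate and trypsinize overnight.
3. Spin the sample and examine it microscopically to verify that nothing insoluble survives. Both enzymes are needed.
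4. Desalt the full digest, which should yield a few tens of micrograms of peptide. Inject 2 µg in triplicate.
5. Search with trypsin specificity and measure peptide peak areas.
6. Compute 100 × protein area / summed matrix area for individual chains, then total each family. Leave out cellular contaminants because they make the denominator erratic.

**Verification.** Collagen IV should be prominent, though it need not come first, and α1:α2 should approach 2:1. Laminin α5, β2 and γ1 should give comparable areas. Missing collagen IV α5 or scarce collagen I α2 can occur and does not prove unusual chain assembly.

**Cautions.** These expectations have little independent confirmation, so base tolerances on your own replicates. They concern signal, which may underestimate true collagen content, and may not carry over to spectral counting or other tissues.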